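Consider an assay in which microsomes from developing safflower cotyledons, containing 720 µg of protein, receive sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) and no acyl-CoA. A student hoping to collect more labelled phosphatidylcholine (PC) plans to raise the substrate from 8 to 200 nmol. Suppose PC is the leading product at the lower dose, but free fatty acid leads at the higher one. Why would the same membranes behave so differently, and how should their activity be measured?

Transacylation and hydrolysis compete for LPC, and competing reactions need not keep the same shares at every concentration. In these membranes, oleoyl-LPC added near the endogenous level yields mainly PC. A large excess can yield mainly free fatty acid, masking transacylation.

The reason is unknown. An enzyme might become saturated, or LPC might act as a detergent, and the product counts do not distinguish these possibilities. The shift itself rests on little evidence and has no established threshold, so the procedure includes a check.

1. Measure the endogenous LPC and add a similar amount. This is the most important choice, although an exact match may be unnecessary. For this material, 8 nmol per 720 µg of protein is suitable.

2. Set up one and ten times the pool beside the 200 nmol dose. Hold protein constant and include heated-membrane blanks.

3. Incubate at 30 °C in 0.1 M phosphate, pH 7.2, for no more than 16 minutes. Stop and extract while substrate remains.

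4. Develop a TLC plate to half height in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, and develop it to full height in heptane/diethyl ether/acetic acid (70:30:1).

5. Count LPC, PC, free fatty acid and diacylglycerol (DAG). DAG can contain roughly a quarter of the product label and probably arises from new PC. Because that origin is inferred, state the total both with and without it.

6. Digest the PC with phospholipase A2. Require substantial sn-2 labelling before attributing it to transacylation, as acylation by residual acyl-CoA leaves label mostly at sn-1.

7. Allow for about twofold dilution of the label at the matched dose. Corrected amounts are estimates, since they assume complete mixing and equal reactivity, and LPC species differ in reactivity.

Some hydrolysis is expected even at the low dose. If the series confirms the shift, adopt the dose near the endogenous pool and report the dose dependence without assigning it a mechanism.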